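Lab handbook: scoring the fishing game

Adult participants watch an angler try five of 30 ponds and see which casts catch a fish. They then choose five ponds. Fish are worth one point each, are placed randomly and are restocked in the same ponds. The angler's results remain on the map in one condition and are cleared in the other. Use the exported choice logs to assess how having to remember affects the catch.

1. Flag rounds repeating all five ponds, because clearing the map can prompt some well-practised adults who understand the rules to copy failures too. Skip all-catch demonstrations, where copying is correct.
2. Label anyone flagged on at least half their eligible rounds a copier, because averages disguise these people as forgetful although they retained every pond.
3. Compare copier prevalence across conditions, and report the catch gap with and without them before blaming memory. A vanishing gap points to this subgroup, but only descriptively, since condition affects membership.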